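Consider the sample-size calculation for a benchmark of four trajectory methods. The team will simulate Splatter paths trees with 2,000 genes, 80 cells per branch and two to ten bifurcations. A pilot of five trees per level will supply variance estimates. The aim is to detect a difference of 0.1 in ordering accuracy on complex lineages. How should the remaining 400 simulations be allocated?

The routine answer puts replicates where variance is highest. It assumes that every level measures the intended quantity, and here the setting that raises difficulty also governs how faithful the test material is. When a generator departs further from its specification at higher settings, replication narrows the interval around a biased answer.

In these trees, the departure consists of branches folding back near earlier segments. A sensitive method takes the shortcut and misorders cells, while a tolerant one is little affected. Heavy sampling at ten bifurcations could thus establish a convincing difference of 0.1 and credit it wrongly to complexity.

Allocation must wait for a geometric check, because Splatter's paths mode produces more short-circuits with more branching. In each pilot tree, take the fraction of nearest-neighbour edges that join branches lacking a common branchpoint. Treat this as an unvalidated guide, and compute it in normalized expression as well as in each embedding, retaining more dimensions for larger trees. Choose the levels where short-circuits are rare, estimate variance from those, and report the others apart.

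Reserve a substantial share of the runs, say 200, for a differently constructed simulator, with its own screened pilot and the same 80 cells per branch. Size each arm separately, since the difference must appear on well-separated trees in both.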